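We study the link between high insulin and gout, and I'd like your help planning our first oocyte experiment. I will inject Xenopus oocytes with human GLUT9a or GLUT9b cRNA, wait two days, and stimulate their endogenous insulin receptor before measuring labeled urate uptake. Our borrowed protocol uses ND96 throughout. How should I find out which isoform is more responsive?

Take the potassium out of the solutions you use for insulin treatment and uptake. Under your borrowed protocol, GLUT9b would come out on top and GLUT9a would seem to ignore the hormone. In potassium-free medium, insulin drives GLUT9a uptake to roughly three times baseline, a greater fold rise than GLUT9b's.

Your two days of expression should still be in ND96, which preserves the cells' ion gradients. Afterward, wash them into an isotonic mixture of 98 mM NaCl, 1.8 mM CaCl₂, 1 mM MgCl₂ and 5 mM HEPES, adjusted to pH 7.4. Working at about 25°C, run each isoform with and without 1 μM insulin. Handle water-injected oocytes identically and deduct their uptake.

Be specific about what you call more responsive. This medium is unlike body fluid, and it separates baselines that are similar in ND96, leaving GLUT9b's nearly triple GLUT9a's. Present stimulated minus basal uptake next to stimulated divided by basal uptake, and attach the buffer's name to any ranking you publish.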